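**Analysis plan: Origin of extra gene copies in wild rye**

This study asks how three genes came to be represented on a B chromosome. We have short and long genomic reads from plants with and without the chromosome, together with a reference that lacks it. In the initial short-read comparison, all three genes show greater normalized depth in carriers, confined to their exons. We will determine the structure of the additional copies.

We will not infer retrotransposition from this pattern, because complete copies also produce it when their introns are too divergent for short reads to align.

We will first map long reads with a genomic aligner. Carrier excess spanning the gene, with many more variants in introns, will indicate complete duplication. Because standard settings can overlook retrocopies, we will separately realign candidate reads, including clipped and unmapped ones, using splice-aware GMAP. Direct exon-exon joins will support retrotransposition. Genes lacking either signature will be reported as having amplified exons of unresolved origin.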